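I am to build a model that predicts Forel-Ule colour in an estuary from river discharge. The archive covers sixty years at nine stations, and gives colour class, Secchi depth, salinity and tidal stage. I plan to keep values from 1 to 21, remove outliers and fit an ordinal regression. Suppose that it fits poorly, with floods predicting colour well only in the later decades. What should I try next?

I could add lags or a tidal term, but I would still be assuming that every crew had the same answers to choose from. When an instrument covers only part of a scale, anything beyond its reach gets a lower value or none. The entries look legitimate, yet they stop responding just where the signal is strongest.

Here the strongest signal is brown floodwater. If early crews couldn't record it, I would underestimate the effect of discharge, and might claim that floods now brown the estuary more than they used to.

That is possible because the scale joins two sets, Forel (1-11) and Ule (12-21), and older surveys may have carried only the first without saying so. So I'll start by restoring the outliers, which could include the few correct early readings. Then I'll take samples with Secchi depths of about 2 m or less and count each year's classes of 12 or more. The expected count is that year's number of turbid samples times the share of comparable samples reaching 12 in full-scale years. Almost none, where many are expected, probably means a cap, especially with extra blanks or a heap at 11. I'll drop such periods whole, documented or not, and refit from the point where Ule classes appear consistently.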